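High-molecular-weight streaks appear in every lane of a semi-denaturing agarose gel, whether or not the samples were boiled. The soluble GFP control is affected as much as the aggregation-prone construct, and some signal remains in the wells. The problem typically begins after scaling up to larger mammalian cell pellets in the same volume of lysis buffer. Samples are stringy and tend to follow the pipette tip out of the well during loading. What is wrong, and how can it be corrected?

The cause is almost certainly genomic DNA. More cells in the same volume make a viscous lysate that traps even soluble protein and drags it along the lane. This explains the stringiness, the streaking GFP control and the failure of boiling to help.

1. Scale the lysis buffer with the pellet, restoring the original ratio or using about ten pellet volumes.
2. Add Benzonase at 50 to 100 U/mL with 2 mM MgCl2 for 30 minutes on ice. Do this before adding SDS, which inactivates it, and use EDTA-free buffer and protease inhibitors.
3. Clear at about 1,000 g for five minutes, since hard spins can remove real aggregates.
4. Load 20 to 50 µg of protein, first checking that the sample pipettes without threads after SDS is added.

Without nuclease, lyse in 0.5% NP-40 and spin out the intact nuclei, provided the aggregates are cytoplasmic, or shear through a 25-gauge needle. Avoid heavy sonication, which fragments polymers.

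Test the GFP control with and without nuclease first. It should return to a single monomer spot. If it still streaks once the viscosity is gone, the lane is overloaded, so run a twofold dilution series.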